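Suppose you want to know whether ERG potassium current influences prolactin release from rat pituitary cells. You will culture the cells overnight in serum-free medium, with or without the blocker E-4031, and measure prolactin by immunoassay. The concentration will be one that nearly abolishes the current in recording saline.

The dose comes from saline but must work in warm medium.

**Why could that matter?** Another blocker, WAY 123,398, loses much of its effect on hERG1 at its saline dose after 15 minutes in warm, serum-free Opti-MEM. Nobody knows why.

**Does E-4031 behave likewise?** That isn't established. Compare block in voltage-clamped cells using fresh drug in saline and drug incubated overnight with cultures, against drug-free baselines.

**Which dose should you use?** Keep yours if block holds. Otherwise, raise it until block is strong and check specificity. Without verified block, call unchanged prolactin inconclusive.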